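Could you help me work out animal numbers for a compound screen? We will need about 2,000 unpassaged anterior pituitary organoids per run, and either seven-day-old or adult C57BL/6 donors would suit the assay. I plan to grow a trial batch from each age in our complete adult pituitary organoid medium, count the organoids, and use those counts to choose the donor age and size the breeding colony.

First, add a reduced-medium arm to the trial batch at both ages. Complete medium cuts primary yield from day-seven cells but does not detectably alter adult yield. Budgeting from it alone could make you breed too many pups or choose the wrong donors.

1. Make the reduced medium from supplemented serum-free base, 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin.
2. Divide three or more independent preparations per age between the media, recording viable cells recovered per mouse. Keep the seeding density and counting day the same.
3. Tabulate organoids per cell and per SOX2-positive cell seeded for both media. Use the first figure for budgeting and the second to account for stem cell abundance.
4. Calculate mice per run as 2,000 ÷ (organoids per cell seeded × cells recovered per mouse), adding a margin for variation between preparations.

Expect pups to lead by up to roughly fortyfold per cell in reduced medium, although their smaller glands supply fewer cells. Choose the donor age and colony size from your own reduced-medium figures per mouse.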